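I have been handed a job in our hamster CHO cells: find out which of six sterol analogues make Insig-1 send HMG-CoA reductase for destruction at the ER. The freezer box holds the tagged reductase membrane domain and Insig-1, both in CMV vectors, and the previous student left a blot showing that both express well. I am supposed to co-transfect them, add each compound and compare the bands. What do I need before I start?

A band fades only as fast as the cell's own ubiquitination and extraction factors can work. CMV could supply more reductase than they can handle, so an active sterol might look inert however much Insig-1 I add.

I will therefore move the reductase to a weaker promoter, trying SFFV U3 and checking its strength in CHO. Insig-1 can keep CMV.

The reductase dose comes first. I will try 50 to 500 ng per well in six-well plates, with total DNA fixed, and look for the faintest band I can quantify reliably. My readout will be treated over untreated signal, divided by that ratio for an unrelated protein with the same tag and vector. Using 25-hydroxycholesterol as a known trigger, I want a level where cutting expression no longer lowers this fraction.

Only then will I titrate Insig-1, choosing a dose that preserves the untreated band. Hits get confirmed by a chase.

The promoter evidence is qualitative, from one HeLa system, with saturation only inferred. If our CMV construct gives the same fraction as lower expression does, I can keep it.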